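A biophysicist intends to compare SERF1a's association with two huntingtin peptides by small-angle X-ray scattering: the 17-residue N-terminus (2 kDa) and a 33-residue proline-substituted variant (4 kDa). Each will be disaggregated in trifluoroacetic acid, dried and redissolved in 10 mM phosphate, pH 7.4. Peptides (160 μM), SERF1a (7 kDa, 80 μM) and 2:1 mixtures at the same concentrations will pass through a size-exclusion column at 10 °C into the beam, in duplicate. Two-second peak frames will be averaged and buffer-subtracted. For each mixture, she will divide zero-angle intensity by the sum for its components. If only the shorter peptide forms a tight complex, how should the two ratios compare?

Zero-angle intensity scales with molar concentration times mass squared, assuming similar contrast. In relative units, SERF1a contributes 80 × 49 = 3,920, the short peptide 160 × 4 = 640 and the long peptide 160 × 16 = 2,560. The component sums are therefore 4,560 and 6,480. If two short peptides bind each SERF1a, the 11 kDa complex gives 80 × 121 = 9,680, a ratio of about 2.1. If only one binds, the ratio is about 1.4 to 1.5, depending on whether the spare peptide elutes alongside it.

The column could affect this by separating unbound components. The non-binding mixture gives a ratio of one if its components elute together, but if the averaged frames contain only SERF1a, it gives 3,920/6,480, or about 0.6. Partial overlap is plausible for flexible chains of 4 and 7 kDa. This lowers the non-binding ratio and so widens the expected gap.

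The column also dilutes the sample, typically severalfold, which could dissociate a weak complex. A tight one should largely survive at the remaining concentrations of roughly tens of micromolar. Differences in peak width or recovery also affect intensity, particularly for a basic protein in low salt, but they would have to cost the complex roughly a third to a half of its signal, relative to the other runs, to erase the gap. The elution profiles would show a discrepancy of that size.

You should expect the shorter peptide to give the clearly higher ratio, roughly 2 for a 2:1 complex or 1.4 to 1.5 for a 1:1 complex. The longer peptide should give about one or somewhat less, down to roughly 0.6 if fully separated. The comparison should work as intended, although she would need the concentrations in the averaged frames to infer stoichiometry from it.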